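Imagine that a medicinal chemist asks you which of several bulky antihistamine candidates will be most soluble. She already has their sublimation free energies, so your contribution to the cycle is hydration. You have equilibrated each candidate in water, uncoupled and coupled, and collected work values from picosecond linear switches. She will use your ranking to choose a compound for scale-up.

Her ranking inherits your hydration errors, and linear switching expels water late, wasting work. Keep soft-core and switch with enveloping distribution sampling:

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)].

Take the means μ and standard deviations σ of U_B − U_A in uncoupled A and coupled B. Slide the offset, E = (1−λ)μ_A + λμ_B, and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). That negative sign pulls stragglers toward the moving target, so cavities open earlier and dissipation falls. Count the offset in the work both ways, and add μ_B to Bennett's estimate before ranking.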